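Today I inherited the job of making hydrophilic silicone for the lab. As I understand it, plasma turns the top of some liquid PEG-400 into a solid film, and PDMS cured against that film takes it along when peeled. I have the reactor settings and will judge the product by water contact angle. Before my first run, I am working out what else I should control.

My priority is liquid depth, because merely covering the floor can leave far too much. Above about 50 μm, I should expect a broken skin and water-repellent silicone, probably because the wrinkles hang unsupported. I need 20–30 μm. I will plasma-activate and weigh the dish, flood it, then drain it upside down at about 35° under vacuum, starting with an hour. Reweighing must show 2.2–3.4 mg per square centimetre of floor before I form the skin. That window is lightly tested, so I will confirm wetting at several spots after peeling and rinsing.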